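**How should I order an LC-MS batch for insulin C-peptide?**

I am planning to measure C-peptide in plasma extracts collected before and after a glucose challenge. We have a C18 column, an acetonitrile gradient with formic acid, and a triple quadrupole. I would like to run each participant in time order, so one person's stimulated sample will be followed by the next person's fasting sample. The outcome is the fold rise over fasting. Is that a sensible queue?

Put blanks after your highest calibrator and your concentrated extracts, and check them for C-peptide before accepting the next fasting result. Any peptide passed into a fasting sample inflates your denominator and shrinks the fold rise. An internal standard won't correct for unlabeled analyte left by another injection.

My reason for checking is that C-peptide is acidic, and another acidic peptide (33 residues, pI roughly 4) reportedly carries over on C18 with 0.075% trifluoroacetic acid. It does so even with a gradient reaching 98% acetonitrile, so I wouldn't accept a strong finish in place of a blank. Its carry-over is reportedly less evident when samples contain more protamine. Neither finding has been established here for your analyte and instrument, but you can test both:

1. Begin with protamine-free solutions, because protamine may coat the system. Confirm that a blank is clean.
2. Inject the highest calibrator and then water. Compare any C-peptide peak with your lowest calibrator and your method's acceptance limit.
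3. To evaluate protamine, next inject it alone at 75 µg/mL. It might bring off peptide that water doesn't. Ask the instrument's owner first, since protamine is nonvolatile and could foul the source or suppress ionization.
4. When both blanks run clean, repeat with the calibrator spiked to 75 µg/mL protamine.
5. See whether evident carry-over has become negligible or the calibrator's area has increased. You also need clear mixtures and chromatographic separation of protamine from C-peptide.
6. If those conditions are met, give every calibrator, control and final extract the same spike, and confirm recovery in a real plasma sample. Treating only the calibrators could give them a different response from the unknowns.

If protamine brings no benefit, or isn't allowed on the instrument, skip it. For any carry-over, try needle washes and inject blanks until the peak is gone.

For your batch, keep time order within each participant and require a clean blank before starting the next person.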